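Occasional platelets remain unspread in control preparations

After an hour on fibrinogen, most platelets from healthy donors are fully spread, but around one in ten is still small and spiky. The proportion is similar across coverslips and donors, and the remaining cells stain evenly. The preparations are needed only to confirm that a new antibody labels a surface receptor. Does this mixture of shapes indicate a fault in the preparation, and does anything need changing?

No, this is normal, and nothing needs changing. Platelets vary in age and reactivity, and they land on the coverslip at different times, so some are still at the spiky, filopodial stage after an hour. Around 90% fully spread on fibrinogen is a good result, and the consistency across donors and coverslips suggests a sound preparation.

Go ahead with the antibody test, where the controls matter more than the shapes:

- Stain without permeabilising to show surface labelling, for example after 10 minutes in 2% methanol-free paraformaldehyde. Fixation can make some membranes leaky, so label before fixing if the surface location must be certain or if the fixed cells give no signal.
- Include secondary-only and concentration-matched isotype controls, imaged with the same settings, since platelets carry FcγRIIa and can bind IgG independently of the target. Receptor-negative cells, if available, are a stronger test of specificity.
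- Try about 1, 5 and 10 µg/mL if the working concentration is unknown, with CD41 or CD61 as a known surface marker for comparison.

Judge the labelling mainly on the spread cells. The small ones may look brighter because their membrane is packed into a smaller area, which is no cause for concern.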